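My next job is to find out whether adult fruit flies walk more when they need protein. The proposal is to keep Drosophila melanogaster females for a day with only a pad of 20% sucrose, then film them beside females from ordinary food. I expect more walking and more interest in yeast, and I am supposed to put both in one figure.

That pad is also their only source of water. In foraging third-instar larvae, 90 minutes on this solution about doubles drinking, and the faster crawling subsides after 15 minutes on water without protein. Thirst is the likely cause there. I can't assume the same for adults over a day, but it gives me a reason to check.

Yeast intake won't settle it, because a fly could want yeast and be walking for another reason. I need to test the walking itself.

I'll divide one deprived batch between water and fresh 20% sucrose, borrowing the larval 15 minutes as a starting point. Both halves and the fed flies will get identical transfers before filming. If only the water half settles, that points to water balance or sugar load. If both settle, I should suspect handling or time, and if neither does, I'll try returning protein.

I'll also run separate dye assays for drinking and yeast intake. Appetite gets its own panel, and I won't write “protein hunger” over the walking panel on the strength of the original two groups.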